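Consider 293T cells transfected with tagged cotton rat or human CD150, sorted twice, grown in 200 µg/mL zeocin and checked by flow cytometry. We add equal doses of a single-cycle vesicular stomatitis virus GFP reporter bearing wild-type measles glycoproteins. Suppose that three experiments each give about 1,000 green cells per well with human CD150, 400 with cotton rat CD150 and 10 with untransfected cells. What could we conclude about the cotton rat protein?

Green cells report entry followed by viral gene expression, so handling could matter at either stage. Zeocin can damage DNA even in resistant cells, and sorting can select unusual subpopulations. However, these effects would have to raise susceptibility about fortyfold to explain the cotton rat result. That is implausible because 293T cells already support vesicular stomatitis virus expression very well, and its cytoplasmic transcription needs no nuclear step. Residual VSV G in the inoculum would also infect untransfected cells, whose ten green cells show that such background is small.

The 2.5-fold difference between receptors is more sensitive. Tags can affect folding or display, and modest differences in surface abundance or cell condition could contribute. Flow cytometry with the same antibody against an extracellular tag would allow abundance to be compared, while a VSV G-bearing reporter would measure general susceptibility.

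Cotton rat CD150 therefore functions as an entry receptor for these wild-type measles glycoproteins. It supports infection about forty times above background and at roughly 40% of the human CD150 level in these lines. That percentage is not necessarily its intrinsic efficiency per molecule, and this single-cycle assay does not establish full measles replication or spread.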